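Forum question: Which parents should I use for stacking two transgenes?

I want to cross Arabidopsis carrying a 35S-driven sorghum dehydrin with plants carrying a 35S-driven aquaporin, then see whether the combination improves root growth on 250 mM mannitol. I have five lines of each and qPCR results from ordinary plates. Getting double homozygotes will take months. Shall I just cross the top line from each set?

**Best answer:** Choose the parents by their expression on mannitol. A strong 35S line can lose much of its transcript under stress, making a useful combination look ineffective. Nobody knows how common that is, but checking is quick.

Grow all lines and wild type with and without 250 mM mannitol, matching your root assay's stage and timing, with at least three independent pools each. Using stable references, calculate ΔCt = Ct(transgene) − mean Ct(references). Cross the lines with the lowest ΔCt on mannitol, first checking retention, 2^−(ΔCt on mannitol − ΔCt in control), for losses beyond replicate variation.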